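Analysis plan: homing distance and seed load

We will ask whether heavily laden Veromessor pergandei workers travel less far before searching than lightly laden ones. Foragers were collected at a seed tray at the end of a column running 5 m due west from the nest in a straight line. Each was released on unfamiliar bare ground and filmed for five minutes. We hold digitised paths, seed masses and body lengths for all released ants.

Search onset will be defined by the first sharp turn. That definition can mislead when the outbound route contains a bend, because a displaced ant may then turn onto the bearing of the next leg while still homing. This column ran straight from nest to tray, leaving no further leg to switch to, so the conventional criterion is appropriate.

For each path, we will locate the first change of direction greater than 60° that is maintained for at least 20 cm. Homing distance will be the straight-line distance from release to that point, and later movement will be classed as search. The scorer will not know the seed masses. Ants that leave the filmed area before turning will be recorded as having travelled at least the distance observed.

We will confirm that initial headings cluster around east, the homeward direction, using a Rayleigh test and the confidence interval of the mean. Homing distance will then be regressed on seed mass and body length, treating incomplete runs as censored. We will report the load effect with its 95% confidence interval.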